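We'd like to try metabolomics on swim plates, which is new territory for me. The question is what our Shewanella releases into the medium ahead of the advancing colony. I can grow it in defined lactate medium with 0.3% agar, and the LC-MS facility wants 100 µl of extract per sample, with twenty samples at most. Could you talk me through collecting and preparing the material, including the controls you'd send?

I'd cut agar from just ahead of the front, remove the cells, and extract it in cold solvent without melting it. Ask the facility first about solvent and salt tolerance, since phosphate and buffers such as HEPES can suppress signals. HILIC suits polar metabolites, while reversed phase is better for flavins, which Shewanella is known to release.

Pour 25 ml plates from one batch and inoculate with washed cells from independent cultures. When the halos reach about 2 cm in radius, mark the edge under oblique light. With a cut syringe or wide straw, collect about 200 mg of agar per sample into chilled, weighed tubes, pooling several points around the plate. Take one sample as far away as possible, one 2 to 5 mm ahead of the edge, and one just inside it, working inward to avoid carryover.

Clear soft agar can hold many cells that have swum beyond the visible front. How many or how far is uncertain for your Shewanella, so check a pilot plate at several distances. Disperse 100 µl of agar in 900 µl of diluent, plate tenfold dilutions down to 10⁻⁶, and move your far sample outwards if needed.

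Spin the LC-MS samples at about 15,000 g for ten minutes at 4°C and pass the released liquid through a 0.2 µm spin filter. Do this even for clear agar, and before freezing or adding solvent, either of which makes cells leak. Mix 50 µl with 200 µl of cold 1:1 methanol and acetonitrile containing the facility's internal standards, hold at minus 20°C for an hour, and spin again. Submit 100 µl and keep the rest at minus 80°C, protected from light. Rehearse on a spare plate. If it yields too little liquid, steep each sample in an equal volume of cold water for ten minutes before spinning.

For your twenty, I'd send the three zones from four plates, four uninoculated plates incubated alongside, one water blank taken through every step, one pooled sample for quality control, and two uninoculated agar samples spiked with riboflavin and acetate, one before extraction and one after, to estimate recovery. Acetate may need a separate assay.

The best candidates will exceed the uninoculated controls and decline with distance. Where you find cells, compounds may have been made on the spot as well as diffusing from the colony. Expect lactate to rise with distance, which is a useful check on your sampling.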